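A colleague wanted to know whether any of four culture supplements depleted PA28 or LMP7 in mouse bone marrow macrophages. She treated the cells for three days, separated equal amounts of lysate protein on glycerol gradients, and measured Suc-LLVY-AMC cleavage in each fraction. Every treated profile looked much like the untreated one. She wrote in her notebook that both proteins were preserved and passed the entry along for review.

The entry needs immunoblots before its conclusion can stand. She should probe every lysate for both PA28β and LMP7, since either could have disappeared behind these profiles.

Macrophages without PA28α/β can retain almost all their gradient activity, even though PA28 strongly stimulates purified cores. When LMP7 is missing, standard β5 takes its place and also cleaves the substrate. Reports disagree on whether cleavage then falls, holds or rises, and nobody knows why.

Because findings are mixed and the PA28 evidence is thin, she should also put wild-type, PA28-deficient and LMP7-deficient cells through her own protocol. For each, she should divide summed peak activity by the wild-type sum, setting thresholds only where the separation exceeds replicate scatter.

A weak PA28β band with an ordinary peak would indicate PA28 depletion, although a normal band could miss selective PA28α loss or failed docking. The LMP7 verdict should come from its band. If PA28 and the peak both drop clearly on repetition, she should suspect an additional defect and blot for core α-subunits.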